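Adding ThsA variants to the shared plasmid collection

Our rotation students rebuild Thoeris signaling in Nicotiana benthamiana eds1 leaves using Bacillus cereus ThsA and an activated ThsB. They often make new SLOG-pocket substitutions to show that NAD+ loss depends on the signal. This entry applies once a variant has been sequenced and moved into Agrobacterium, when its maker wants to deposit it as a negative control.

1. Express the variant and wild type separately without ThsB, because pocket damage may release the enzyme's restraint and kill leaves.
2. Compare NAD+ at 40 hours at similar protein levels, since living tissue can hide depletion. Label greater depletion than wild type "autoactive."
3. Add activated ThsB to test sensing, reducing ThsA expression if NAD+ is barely measurable. Write "signal-blind" only if basal activity is not raised and ThsB adds nothing.
4. Record the host, because behavior may differ elsewhere.
5. Keep N112A as the negative control, because it lacks catalytic activity.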